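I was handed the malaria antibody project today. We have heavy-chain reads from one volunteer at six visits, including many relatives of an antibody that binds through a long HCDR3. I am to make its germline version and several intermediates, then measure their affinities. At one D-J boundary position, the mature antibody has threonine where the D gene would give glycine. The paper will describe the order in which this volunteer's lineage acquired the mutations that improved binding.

A hasty ancestor could put a false step into this history, or erase a real one. If I write in glycine although that end of D was trimmed away, I may invent a mutation. If I keep threonine although it arose later, I hide one.

Does the position need more than lineage analysis? It would if the construct were standing in for the B cells that a vaccine must prime across people. Everyone makes their own junctions, so I would then search unexposed repertoires for this D-J junction, leave the position as a wildcard and take the commonest residue. But our paper is about the order of mutations in this volunteer. One recombination event is exactly what I need to recover, and the residue most people carry cannot settle it. Ordinary ancestral reconstruction is right, so this is my plan.

1. I will filter the reads for quality, collapse duplicates and gather clone members from all six visits by V gene, J gene, junction length and nucleotide similarity.
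2. I will establish the volunteer's germline alleles as far as the reads allow, so that inherited differences are not called mutations.
3. I will align the clone to those alleles at the nucleotide level and mark the likely trimming boundaries and added bases.
4. I will build a tree with a model suited to somatic hypermutation, and infer the unmutated ancestor and intermediates. The least mutated members and earliest branches should help most.
5. I will take the best-supported codon at the disputed position and record its probability.
6. I will express the ancestor and intermediates and measure their affinities under identical conditions, stating which light chain I used.

If two residues remain plausible at the root, I will make both ancestors and report whether our account of the affinity gains depends on the choice.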